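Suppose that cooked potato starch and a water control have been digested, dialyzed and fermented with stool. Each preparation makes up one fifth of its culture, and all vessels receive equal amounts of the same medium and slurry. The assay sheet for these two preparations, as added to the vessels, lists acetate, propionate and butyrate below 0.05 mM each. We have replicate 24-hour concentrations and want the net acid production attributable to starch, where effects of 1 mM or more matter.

The calculation follows from where the measured acid comes from. For any one acid, a vessel ends with its initial concentration plus its net change:

C(24) = C(0) + ΔC.

Writing this for both treatments and subtracting gives:

Endpoint difference = [C(0, starch) − C(0, water)] + [ΔC(starch) − ΔC(water)].

We want the second bracket. The first causes trouble when a food digest retains acids through dialysis, since an endpoint excess can then conceal an unchanged or falling concentration. In that case, every vessel needs a reading at inoculation, which is subtracted from its endpoint.

To find the size of the first bracket here, express the initial concentration in terms of the ingredients:

C(0) = f × D + M + I.

Here f is the preparation's volume fraction, D is its acid concentration, and M and I are the contributions from medium and inoculum. Those two contributions are equal across treatments, so they cancel:

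Initial difference = f × [D(starch) − D(water)].

The assay sheet covers the very preparations that entered the vessels and puts both values of D below 0.05 mM. With f = 0.2, the initial difference is smaller than 0.01 mM in either direction. That is under one percent of the smallest effect we care about, so the first bracket can be dropped and ordinary endpoint subtraction is right.

1. Average the 24-hour concentrations of each acid for starch and for water.
2. Subtract the water mean from the starch mean.
3. For independent vessels, calculate the standard error as √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of vessels.
4. Report the difference and its uncertainty as net production attributable to starch, citing the assay sheet. The word "net" allows for any acid that was made and then consumed.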